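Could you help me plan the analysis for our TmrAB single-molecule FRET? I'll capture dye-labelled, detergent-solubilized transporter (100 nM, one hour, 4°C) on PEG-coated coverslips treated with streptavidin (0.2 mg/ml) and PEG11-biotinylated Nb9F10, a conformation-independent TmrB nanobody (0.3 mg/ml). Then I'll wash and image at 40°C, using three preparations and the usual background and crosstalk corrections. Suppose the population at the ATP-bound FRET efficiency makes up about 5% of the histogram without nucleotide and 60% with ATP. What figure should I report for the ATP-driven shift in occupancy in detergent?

The quantity wanted is the difference between two occupancies measured with the same labels, tether and corrections. Subtraction gives 60% minus 5%, and the issue is whether anything makes those fractions unrepresentative of the transporter in detergent.

The first candidate is the anchor. A nanobody that preferred one conformation would shift the equilibrium, and a twofold preference would be enough to move 60% to about 43% or 75%. However, Nb9F10 is described as conformation-independent, and a binder with equal affinity for both states cannot change their equilibrium ratio. Its single attachment to TmrB, with a PEG11 spacer above a passivated surface, also leaves little reason to expect mechanical restraint. The large ATP response confirms that the tethered protein can switch. A meaningful bias is therefore unlikely, and the high nanobody concentration merely loads the streptavidin sites.

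The second candidate is the 5% seen without nucleotide. This may represent spontaneous visits to a similar conformation, or just the tail of the main FRET peak. If it is entirely overlap, correcting for it gives roughly 55/0.95, or 58 points. That difference is small and does not alter the interpretation. Fitting both conditions with shared peak positions and widths will keep the comparison consistent.

The figure to report is an ATP-driven increase of about 55 percentage points, from 5% to 60%, in the population at the ATP-bound FRET efficiency. Calculate the difference within each preparation and give the mean and spread of the three, stating the ATP and magnesium concentrations and that the protein was tethered, in detergent and at 40°C. A twelvefold increase is a poorer summary because it depends heavily on the small baseline. Under hydrolysing conditions, the 60% is a steady-state occupancy, so the remaining 40% need not be inactive protein.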